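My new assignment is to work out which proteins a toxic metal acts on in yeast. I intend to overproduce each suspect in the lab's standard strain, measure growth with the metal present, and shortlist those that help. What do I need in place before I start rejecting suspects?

I need more than one strain's answer. Extra ferredoxin protects Hap1-defective BY4741 from copper, but restoring HAP1 suppresses that protection, and W303 shows none. My own hunch is that the defect weakens mitochondria enough to expose the injury. Ferredoxin still matters in W303, where weakening it causes copper sensitivity.

My suspects might hide similarly. I will compare each with empty vector in two backgrounds with intact antioxidant defenses, at moderately inhibitory doses. Before rejecting any, I will also test a partial loss-of-function allele at a dose wild type barely notices.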